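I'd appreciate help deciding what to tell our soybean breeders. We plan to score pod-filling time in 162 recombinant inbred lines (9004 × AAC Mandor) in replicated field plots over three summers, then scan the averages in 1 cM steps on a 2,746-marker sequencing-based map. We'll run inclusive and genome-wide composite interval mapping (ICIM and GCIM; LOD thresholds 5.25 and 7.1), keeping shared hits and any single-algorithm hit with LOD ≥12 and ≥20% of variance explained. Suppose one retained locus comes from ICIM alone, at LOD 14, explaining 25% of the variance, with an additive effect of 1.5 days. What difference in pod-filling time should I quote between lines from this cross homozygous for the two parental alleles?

Let's put the two homozygotes on the board. In the usual ICIM coding, they sit at the midpoint plus and minus the additive effect, so the gap is twice 1.5 days. The lines are essentially homozygous, so dominance doesn't enter. Both classes share the same trials, so general year effects cancel, while other loci are largely randomised or absorbed by the model's cofactors.

Should we worry that GCIM missed it? The methods handle background loci differently, so one can split or shrink a signal that the other retains. But an artifact would have to produce LOD 14 against a threshold of 5.25, in 162 lines with dense markers and replicated phenotypes. That is unlikely, and disagreement alone is weak evidence for it. We can check cheaply by comparing line means at the peak marker.

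We also selected this locus for being strong, which tends to inflate its effect. At this LOD, the estimate is roughly eight standard errors from zero, giving a rough standard error of 0.4 days on the full gap. Because it cleared our stricter filter fairly narrowly, it could be a few tenths of a day high, which wouldn't change the message.

We should quote about 3 days between the two homozygous classes, with a rough 95% range of 2.3 to 3.7 days, averaged over this cross's backgrounds and these three summers. The sign of the effect, read against the parental coding, tells us whether 9004 or AAC Mandor supplies the longer-filling allele.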